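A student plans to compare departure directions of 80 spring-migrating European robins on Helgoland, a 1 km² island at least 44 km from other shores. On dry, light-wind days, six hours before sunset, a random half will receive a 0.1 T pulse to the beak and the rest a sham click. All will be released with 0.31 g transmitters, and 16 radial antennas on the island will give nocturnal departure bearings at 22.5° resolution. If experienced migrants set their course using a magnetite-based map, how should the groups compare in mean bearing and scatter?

A brief 0.1 T pulse can remagnetise or rearrange magnetite particles while leaving no lasting effect on a light-dependent radical-pair compass. Pulsed birds should therefore still hold a heading, but choose it from faulty positional information. Spring robins have all completed an autumn migration, so even the youngest have had the opportunity to learn a map.

If the study wrongly found no effect despite a sound sham treatment, one unseen step would be recovery between pulse and departure. Pulse effects are generally understood to fade over several days to a week or more, so most birds would need to linger that long to erase the contrast. Treatment in favourable weather should be followed by many departures that night or within a few nights. Some dilution is possible, and the transmitters will reveal each bird's delay.

Another possibility is that the bearings reflect local movements or topography instead of a chosen course. That would have to affect a large share of tracks, which is unlikely here. The island offers little room for relocation and no nearby coast to follow, so a sustained nocturnal departure is almost certainly a migratory flight.

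The antennas could also blur a real shift, but 22.5° bins add only about 6.5° of standard deviation. Against a rough natural scatter of 30 to 45°, that is negligible. With 40 birds per group, shifts of roughly 20 to 30° should be detectable, or somewhat larger ones if tracks are lost.

Under the stated hypothesis, sham birds should cluster around the seasonal direction, broadly north-east, while pulsed birds should depart on a deflected mean bearing, with greater scatter if individuals are affected differently. The side and size of the deflection cannot be predicted, because they depend on pulse orientation and receptor arrangement. The contrast should be clearest among birds leaving soonest.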